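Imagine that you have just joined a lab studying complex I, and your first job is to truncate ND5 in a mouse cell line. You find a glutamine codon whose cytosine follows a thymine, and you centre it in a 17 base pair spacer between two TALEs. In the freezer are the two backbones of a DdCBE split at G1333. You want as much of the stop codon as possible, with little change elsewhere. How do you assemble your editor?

Most of you would toss a coin, or put the C-terminal half on the TALE that reads the strand you want to edit. Either choice can cost you a good site, because the arrangement of the halves influences which strand the enzyme works on.

So find the strand first. Glutamine becomes a stop through a cytosine on the coding strand, and for ND5 that is the light strand. Now send the C-terminal half across to the TALE recognizing the opposite, heavy strand. The N-terminal half stays with the cytosine's own strand. For a tryptophan in this gene, you would reverse them.

This is a strong default for central targets, but light-strand examples are few. Build the reciprocal too, and sequence sorted cells after a week.

Then look at the rest of the mitochondrial genome. Divide your average non-target cytosine-to-thymine frequency by the untreated average. If you are severalfold over, make less editor. A hammerhead ribozyme between the stop codon and polyadenylation signal, T2A linkage, or both can take you to about background. Check afterwards how much intended editing remains.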